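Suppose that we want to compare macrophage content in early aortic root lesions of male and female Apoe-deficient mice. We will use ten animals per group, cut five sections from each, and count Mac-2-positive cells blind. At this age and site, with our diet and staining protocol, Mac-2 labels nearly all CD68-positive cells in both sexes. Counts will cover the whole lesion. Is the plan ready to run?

One marker is standing in for an entire cell population. Such a count runs low when some members lack the recognised feature, and a comparison is distorted when the groups differ in how many are missed.

This is a real problem with Mac-2, which is galectin-3. The share of plaque macrophages carrying it falls as lesions advance and rises with statins or cholesterol withdrawal. Studies under those conditions need CD68 for the total, with the Mac-2-positive fraction reported separately.

Here, however, the two markers pick out nearly the same cells in both groups, under the very conditions to be used. No sizeable unlabelled population exists to conceal a sex difference. Run the plan as written, average the five sections for each mouse, and compare the groups using one value per animal.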